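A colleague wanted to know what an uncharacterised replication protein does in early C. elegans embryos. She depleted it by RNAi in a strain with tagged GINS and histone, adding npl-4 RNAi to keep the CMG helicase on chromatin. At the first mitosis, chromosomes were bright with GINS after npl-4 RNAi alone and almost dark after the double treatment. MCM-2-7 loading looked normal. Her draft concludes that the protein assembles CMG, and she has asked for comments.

The conclusion goes beyond the images, because losing a helicase activator can also leave mitotic chromosomes dark. SLD-2 depletion does this even though GINS is recruited in S phase. Inactive CMG may be less stable, although that explanation is unproven, and normal MCM-2-7 loading fits either defect.

She should repeat the depletion without npl-4 RNAi and film the female pronucleus, beside the polar body, from the end of meiosis II. DNA unwinding normally decondenses these chromosomes quickly. Either defect keeps them compact for longer, so bound GINS stands out against the nucleoplasm. By pronuclear migration the opportunity has passed.

She should time decondensation and measure GINS enrichment, setting thresholds with untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for delayed activation.

If decondensation is late and the chromosomes lack GINS, her assembly claim is supported, provided nuclear GINS is normal. If it is late and GINS persists, she should suspect failed activation and confirm that CDC-45 is there too. Until then, the draft should leave both possibilities open.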